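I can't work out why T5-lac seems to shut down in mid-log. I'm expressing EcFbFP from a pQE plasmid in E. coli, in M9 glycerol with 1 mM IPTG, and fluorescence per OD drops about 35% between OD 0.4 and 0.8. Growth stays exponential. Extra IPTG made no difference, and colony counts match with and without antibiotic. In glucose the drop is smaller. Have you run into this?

My best bet is that T5-lac is still on and EcFbFP is underreporting it, as it can when strongly expressed in minimal medium, especially glycerol. Degradation is partly responsible. Synthesis may also outrun the FMN supply it needs to fluoresce, though that is unproven. A 35% drop per OD over one doubling means total fluorescence still rose 30%, and your checks argue against inducer shortage and plasmid loss.

For the next run, I'd switch to iLOV, which tends to report more steadily, or sfGFP if you don't need oxygen independence. Compare them aerobically with EcFbFP in the same vector, host and medium at 25 µM and 1 mM IPTG. Suspect the promoter only if sfGFP drops too.

If you need to keep EcFbFP, run equal-OD samples from OD 0.4, 0.6 and 0.8 on a gel, with soluble and pellet fractions, using an anti-His blot if it's tagged. That separates three possibilities:

1. If total reporter falls, the protein is being degraded or synthesis is lagging. Try 0.2% casamino acids, though the drop can persist with them, and use RT-qPCR to see whether the transcript really declines.
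2. If soluble reporter holds steady or rises, it probably lacks FMN. Adding about 10 µM FMN to cleared lysate may restore signal, but desalt before reading because free FMN fluoresces. Reduce expression with 10 to 50 µM IPTG in a lacIq host, or use a lower-copy vector. Feeding riboflavin is unreliable because E. coli imports it poorly.
3. If reporter moves into the pellet, it is aggregating. Induce more gently at 25 to 30 °C.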